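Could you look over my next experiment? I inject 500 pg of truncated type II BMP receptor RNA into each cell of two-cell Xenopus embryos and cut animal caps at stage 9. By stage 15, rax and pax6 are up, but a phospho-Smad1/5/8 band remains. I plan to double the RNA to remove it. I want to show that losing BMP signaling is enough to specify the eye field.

Your markers reflect every pathway the receptor blocks. It can suppress Activin/Nodal–Smad2 signaling while only partly blocking BMP, and dual blockade promotes retina. Doubling the RNA could therefore exaggerate BMP's role.

Go downward, using 500, 250, 125, 60, 30 and 0 pg per cell in three clutches. At stage 15, blot phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. Phospho-Smad2 is faint, so use phosphatase inhibitors and 20–75 µg of protein. Divide each phospho-Smad/loading ratio by its matched control ratio, and confirm that totals stay constant.

Keep the strongest BMP inhibition that leaves phospho-Smad2 within control variation, even if your band persists. If no dose qualifies, switch reagents or report dual inhibition. Then compare control, receptor, 100 µM SB431542 and both.

Evidence is thin and labs disagree, so let your own blots decide. Should you move beyond frog caps, test retina formation with and without Activin/Nodal inhibition, because sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells.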